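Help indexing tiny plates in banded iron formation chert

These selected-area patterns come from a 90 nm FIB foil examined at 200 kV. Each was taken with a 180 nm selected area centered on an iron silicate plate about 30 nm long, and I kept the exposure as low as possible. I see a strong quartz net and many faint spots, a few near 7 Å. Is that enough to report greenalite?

Best answer: Not yet. Some faint spots may come from electrons scattered by the plate and again by quartz, so crossing out the quartz net is unreliable.

Give it more dose, because quartz turns amorphous first. Starting with an unimportant plate, leave ordinary imaging illumination on the whole selected area, avoiding a focused probe. When the net dissolves into a halo around 4 Å, the doubly scattered spots go with it. Then record the plate edge-on. Other layer silicates also give 7.2 Å, so report greenalite once you additionally resolve its superlattice of about 23 Å.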